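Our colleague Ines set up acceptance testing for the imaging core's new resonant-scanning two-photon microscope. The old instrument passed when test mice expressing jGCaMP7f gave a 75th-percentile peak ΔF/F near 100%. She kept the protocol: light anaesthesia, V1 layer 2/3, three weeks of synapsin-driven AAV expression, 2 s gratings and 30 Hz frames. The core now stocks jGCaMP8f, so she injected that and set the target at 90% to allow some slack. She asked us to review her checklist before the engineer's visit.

Most people would do as Ines did and keep roughly the old target, since both indicators are fast and the newer one responds more strongly to a single spike. That would fail a perfectly good microscope. Under this protocol, jGCaMP8f gives only about 0.4 times the peak ΔF/F of jGCaMP7f. The factors for jGCaMP8m and jGCaMP8s are about 0.85 and 1.9, although they also beat jGCaMP7f on single spikes.

Either instrument visits a cell only every 33 ms, so brief peaks slip between frames. Quicker decay and a more linear response probably also limit accumulation during a spike train. We asked for five changes.

1. Score old and new recordings alike. Subtract 0.7 times the neuropil, compute (F − F0)/F0 with F0 averaged over the 0.7 s before onset, and take each cell's peak at its preferred grating. Use five trials and the same inclusion rules.
2. Reset the target to 100% × 0.4, or about 40%. This correction matters most, and it applies because her preparation, stimulus and frame rate match those behind the factor. Awake mice, other settings or time-averaged scores would need a newly measured ratio.
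3. Count cells as responsive when one-way ANOVA shows an evoked increase at P < 0.01, since an old amplitude floor would discard real responses. Before fitting decays, also require a trial-averaged peak four standard deviations above baseline. Keep responsive-fraction targets specific to the indicator.
4. Take the pass range from individual healthy jGCaMP8f mice imaged on a trusted instrument. The factor rests on limited evidence and says nothing about variation among animals.
5. Record a narrow field at about 120 Hz and compare its peaks with those left after keeping every fourth frame. Treat blank periods identically, because noise raises maxima too. This estimates the sampling loss, which may explain only part of the drop.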